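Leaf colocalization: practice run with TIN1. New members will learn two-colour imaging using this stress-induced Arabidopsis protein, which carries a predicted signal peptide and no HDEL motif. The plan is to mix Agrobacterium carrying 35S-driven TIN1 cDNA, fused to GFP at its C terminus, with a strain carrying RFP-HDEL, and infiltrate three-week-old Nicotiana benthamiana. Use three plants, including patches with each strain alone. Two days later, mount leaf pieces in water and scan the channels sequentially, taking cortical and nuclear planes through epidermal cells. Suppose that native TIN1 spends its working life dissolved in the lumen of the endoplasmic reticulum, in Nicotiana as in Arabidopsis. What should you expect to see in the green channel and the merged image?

You should see green fluorescence outlining the endoplasmic reticulum and closely matching RFP-HDEL. Cortical planes should show a polygonal network of fine tubules with occasional flat sheets. Nuclear planes should show a ring around a dark nucleus, with strands running through the cytoplasm. In cells expressing both constructs, these structures will merge to yellow or orange, depending on their relative brightness.

The signal peptide directs TIN1 into the ER, and placing GFP at the C terminus leaves that signal free to work. The fusion therefore enters the same continuous lumen as the marker. The ring appears because the space within the nuclear envelope is part of that compartment. Lacking HDEL does not force a protein to leave, since it can be held by resident partners, and whatever retains native TIN1 should also act on the fusion. Any excess that escapes to the acidic cell wall space will fluoresce poorly.

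You might wonder whether an overexpressed fusion could misfold and be held in the ER by quality control. That would mislead if native TIN1 normally travelled onward to the vacuole or cell exterior. Here the native protein is taken to live in the ER lumen, so both a folded fusion and a retained, misfolded one would appear in the correct compartment. The image cannot tell you that the fusion is functional, but the expected location is unchanged.

Use the single-strain patches to confirm that each fluorophore appears only in its own channel, and choose moderately bright cells, where the tubules are easiest to resolve. Some cells will express only one construct and stay green or red. Because the ER moves, switch channels line by line to keep the tubules in register. A successful image will show the same network and nuclear ring in both colours.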